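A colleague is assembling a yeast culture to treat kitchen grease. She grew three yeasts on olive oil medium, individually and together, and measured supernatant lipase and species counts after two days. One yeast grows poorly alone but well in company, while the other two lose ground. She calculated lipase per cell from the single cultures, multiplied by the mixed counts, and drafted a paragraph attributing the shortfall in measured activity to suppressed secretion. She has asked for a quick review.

The draft could be reporting suppression where only growth changed. Enzyme accumulation can flatten as density rises, so extrapolating from a sparse monoculture may credit the rescued yeast with far more lipase than it could make. The two declining yeasts pose the reverse problem: if they remain on their plateaus, her calculation undervalues them. There is no reason these errors should balance.

Before drawing a conclusion, she should do the following.

1. Work in rates rather than fractions of substrate hydrolyzed, and confirm that pooled monoculture supernatants give additive rates once dilution is considered. Synergy or enzyme destruction would rule out this approach.

2. Grow all three yeasts separately to a series of final densities covering their single and mixed counts, with the same oil concentration and two-day harvest. This is the essential missing measurement.

3. Boost the poor grower with graded spent medium from each partner, initially about 1:40 to 1:10. She should ultrafilter it through a membrane that retains the lipases and show that no activity passes. If the donors produce different curves, density is an insufficient explanation.

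4. Fit activity to V(n) = un/(K + n), with u the plateau and K the density at half of it. She should also try simple proportionality, since support for saturation comes from a narrow range of starch degraders.

5. Total the fitted activities at mixed densities (P) and single-culture densities (S). S should agree with the plain sum of her monoculture measurements. That sum belongs in the figure as a benchmark, and it may predict as well as P.

6. With O as the observed activity, present P − S for population change and O − P for apparent secretion change, carrying through fitting and counting errors. One can mask the other.

Should O fall below a single yeast's predicted contribution, that yeast contributed less than expected. Even then, suppression is an interpretation, because a curve that overestimates the rescued yeast would leave the same shortfall.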